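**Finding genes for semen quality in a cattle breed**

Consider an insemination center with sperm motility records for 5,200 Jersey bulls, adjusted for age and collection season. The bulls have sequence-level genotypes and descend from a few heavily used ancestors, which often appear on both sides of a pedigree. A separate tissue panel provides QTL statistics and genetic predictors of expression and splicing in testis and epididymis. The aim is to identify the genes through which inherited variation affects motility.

In such a population, fertility loci may act recessively. An additive scan retains only about 2q/(1+q) of the chi-square signal of a fully recessive allele with frequency q, and every later analysis inherits that loss. The remedy is to supply recessive GWAS statistics to S-PrediXcan and colocalization, even though the predictors were trained on dosage. One allele copy may alter RNA processing while two are needed to impair sperm, so both measurements can mark the same haplotype.

Begin with three mixed-model scans that include a genomic relationship matrix. Code the reference homozygote, heterozygote and alternate homozygote as 0/1/2, then 1/0/0, then 0/0/1. Exclude tests in which the minor allele or tested homozygote is rarer than about 0.5%. Merge the recessive scans by choosing the lower P value at each variant, and change the sign of 1/0/0 effects to orient them to the alternate allele.

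Next, compare the peaks. Where the merged scan is stronger, use its complete, unthresholded statistics in both downstream analyses. Retain additive statistics for loci that they describe better.

For each expression and splicing predictor, S-PrediXcan computes Z = Σ w·z·σ(variant)/σ(prediction), where w is the dosage weight, z the GWAS z-score and σ a standard deviation. This summary form matters, because linear regression on predicted expression remains additive. Set separate Bonferroni thresholds for genes and intron clusters.

Apply coloc.abf within about 5 Mb on either side of peaks reaching P < 5×10⁻⁸, and accept significant genes with PP.H4 above 0.8. Verify that the peak vanishes after conditioning on the best colocalized variant, and plot motility and the RNA phenotype by genotype. Failure in one tissue does not exclude a gene, and a locus may yield several candidates or none.

Experience with this procedure is limited. Selection between codings and the use of dosage correlations make gene P values approximate, so check inflation away from peaks and always demand colocalization. No gain is expected when homozygotes are scarce or loci act additively.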